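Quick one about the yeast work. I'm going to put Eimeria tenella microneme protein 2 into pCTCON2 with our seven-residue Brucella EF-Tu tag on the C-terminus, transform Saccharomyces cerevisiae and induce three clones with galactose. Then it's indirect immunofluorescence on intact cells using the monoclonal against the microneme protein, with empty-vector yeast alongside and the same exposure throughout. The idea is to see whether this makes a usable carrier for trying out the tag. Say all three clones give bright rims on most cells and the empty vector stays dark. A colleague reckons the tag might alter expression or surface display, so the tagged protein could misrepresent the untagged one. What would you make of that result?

Seven residues add roughly 0.8 kDa to an Aga2p fusion of around 50 kDa or more, so the tag is under 2% of its mass. It also sits at the end where pCTCON2 routinely carries a ten-residue myc tag. A short peptide can still affect folding or trafficking, but to spoil your carrier it would have to cut display from a typical few tens of thousands of copies per cell to near background, roughly a ten- to hundredfold fall. Bright rims would rule that out directly. A twofold change could go unnoticed, but it wouldn't matter, because the tagged protein is the one you intend to use.

Nonspecific wall staining or autofluorescence would appear in the empty-vector yeast too, and antibodies of about 150 kDa don't enter intact cells. A dark minority is normal with this system, partly through plasmid loss.

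I'd read the result as showing that all three clones display the microneme protein on their surface, giving you a usable carrier for trying the tag. You would only need an untagged comparison to claim that display is unchanged. Since this monoclonal sees the carrier, the next step is to stain the same induced cells with the anti-tag antibody to see whether the tag is present and accessible.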